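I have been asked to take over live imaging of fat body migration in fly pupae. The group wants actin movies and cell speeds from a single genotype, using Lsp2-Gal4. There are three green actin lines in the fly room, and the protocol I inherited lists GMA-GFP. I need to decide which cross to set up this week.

I'll cross in LifeAct-GFP. Despite its reputation in other tissues, it doesn't significantly shift speed in these cells, while both alternatives do. I would probably spot trouble with Utrophin-GFP from its bundles and rings. GMA-GFP could fool me, because it changes speed without them, and its place in an old protocol is no assurance.

With only one genotype, I'll describe my numbers as speeds of LifeAct-expressing cells. I can't assume the effect is zero. To measure it, I would need nuclear mCherry tracks from pupae with and without the reporter.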